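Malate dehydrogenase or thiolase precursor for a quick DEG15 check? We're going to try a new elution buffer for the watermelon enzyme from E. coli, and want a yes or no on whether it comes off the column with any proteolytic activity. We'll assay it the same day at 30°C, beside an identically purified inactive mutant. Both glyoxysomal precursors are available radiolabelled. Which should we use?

Best answer: Carry-over of bacterial proteases is the standard objection, and your mutant lane already answers it.

One of your options is a very permissive substrate, and those cause trouble when a positive is taken as proof of a specialised function. Malate dehydrogenase precursor is matured even by general proteolysis, so a claim of native targeting-signal processing would need thiolase and citrate synthase instead.

You, however, are asking whether any activity survives. The cutting may well be nonspecific, and the answer would still be yes. Thiolase would be the worse choice, because proteolytically active bacterial DEG15 can leave it unprocessed even with calcium and calmodulin. Use malate dehydrogenase alone, mix 10 µL with 10 µL of enzyme, and look for a product that the mutant lane lacks.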